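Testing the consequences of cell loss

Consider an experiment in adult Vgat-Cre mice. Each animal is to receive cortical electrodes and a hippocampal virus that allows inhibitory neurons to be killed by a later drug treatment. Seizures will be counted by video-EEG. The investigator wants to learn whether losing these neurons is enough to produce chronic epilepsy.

The natural first approach is to ablate, record, and compare with noncarriers. That leaves open whether the carriers were already epileptic. In one C57BL/6N colony of a related line, Vgat-FlpO, roughly half of adult heterozygotes seize after virus injection and electrode implantation alone, for reasons still unidentified.

That finding does not automatically extend to Vgat-Cre. Other lines rarely seize after surgery in practical experience, but Vgat-Cre reportedly becomes epileptic unusually readily with repeated stimulation, so checking is reasonable.

Let the mice recover for two weeks, and record video-EEG continuously for a week before giving the drug. Keep some identically operated carrier littermates unablated, since they share any background susceptibility. Follow both groups through treatment and another four weeks, scoring each week separately to distinguish a passing surge from chronic disease. The extra week reveals existing epilepsy, although the design's merits relative to alternatives are untested.

When every baseline is quiet and only ablated mice develop lasting seizures, report evidence of new epilepsy. When seizures precede treatment, compare the groups' changes and report aggravation at most.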